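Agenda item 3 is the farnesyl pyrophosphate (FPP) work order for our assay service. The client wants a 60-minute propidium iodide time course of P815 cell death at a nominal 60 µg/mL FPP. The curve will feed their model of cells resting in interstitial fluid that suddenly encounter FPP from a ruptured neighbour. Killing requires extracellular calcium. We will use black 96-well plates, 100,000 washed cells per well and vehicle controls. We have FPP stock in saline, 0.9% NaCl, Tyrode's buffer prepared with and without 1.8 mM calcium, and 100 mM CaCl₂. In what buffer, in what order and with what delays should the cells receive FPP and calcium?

We have to match the client's scene, in which the cells are already sitting in calcium and FPP is the only thing that changes. That points towards complete Tyrode's with FPP added last. If that gave us a smooth but misleading curve, the likeliest reason would be that we had trusted the FPP to stay dissolved. At 60 µg/mL we have roughly 0.15 mM of a greasy pyrophosphate facing a twelvefold excess of calcium, so complexes or aggregates are plausible.

We could therefore argue for giving FPP in calcium-free buffer, letting it reach the membranes and then restoring calcium. That might even kill more cells. But we would be timing the response of FPP-loaded, calcium-deprived cells to calcium readdition, with a local spike from the 100 mM stock thrown in. FPP leaving a ruptured cell meets interstitial calcium too, so any competition between aggregation and membrane binding belongs in the measurement, and the client has specified a nominal dose.

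What doesn't belong is FPP ageing in a calcium-containing reservoir before it sees a cell. Keeping the working solution in saline avoids that. A one-tenth volume addition lowers calcium only to 1.62 mM, which is still ample, and the vehicle wells get the same dilution. Dye equilibration and warming could distort the early points, but both can finish while the cells settle.

We will wash and plate the cells in 90 µL of Tyrode's with 1.8 mM calcium and propidium iodide, then rest them for 15 minutes at 37°C. At time zero, we add 10 µL of 600 µg/mL FPP in saline, or saline alone, mix and read immediately for 60 minutes, with no later calcium addition. Keep FPP away from calcium until dosing, because premixing risks aggregation. We can be confident this order fits the model.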